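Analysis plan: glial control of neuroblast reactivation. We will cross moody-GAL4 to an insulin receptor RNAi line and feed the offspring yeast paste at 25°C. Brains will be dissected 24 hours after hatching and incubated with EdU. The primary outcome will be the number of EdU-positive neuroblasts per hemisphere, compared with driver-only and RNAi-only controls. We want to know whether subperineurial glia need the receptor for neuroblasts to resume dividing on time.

Any difference in EdU counts will reflect receptor loss wherever the driver supplies enough RNAi. That probably includes two glial populations, since moody-GAL4 labels just under half of neuropil glia as well as most subperineurial glia under these conditions.

We will therefore rear a parallel cross to UAS-histone-RFP and stain ten hemispheres for Repo. With the RFP channel hidden, a scorer will classify every Repo-positive nucleus by morphology and location: at the surface, among cell bodies or at the neuropil border. We will then reveal RFP and report the labeled percentage of each subtype, together with the percentage of labeled cells that are subperineurial.

Two results would move us to a purely subperineurial interpretation. One is labeling confined to that subtype in our stock. The other is a reactivation defect that persists with a driver or GAL80 combination verified to spare neuropil glia, which we will attempt if a suitable line is available. Without either result, we will describe any defect as a requirement in moody-GAL4-expressing cells, including subperineurial glia and some neuropil glia.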